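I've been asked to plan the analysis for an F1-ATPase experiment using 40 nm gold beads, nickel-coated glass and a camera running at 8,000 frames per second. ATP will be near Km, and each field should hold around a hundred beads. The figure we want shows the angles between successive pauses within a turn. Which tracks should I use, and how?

Picking clear rings would exclude candidates on looks, and such filters lose real but inconspicuous cases. Dropping bacteria undetected before a binding sort loses rare true binders in this way. For F1, rings can be a slow minority, pulling Vmax down about 20% while Km looks normal. A population speed would therefore need spectral selection and measurement.

That harm arises when the chosen beads stand in for everyone's speed. I'm measuring substep angles, which require a clean angle trace, and a spectral peak cannot locate pauses around an orbit. I'll choose clear circles as usual, fit each orbit, histogram the angles, and measure the spacing between the peaks.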